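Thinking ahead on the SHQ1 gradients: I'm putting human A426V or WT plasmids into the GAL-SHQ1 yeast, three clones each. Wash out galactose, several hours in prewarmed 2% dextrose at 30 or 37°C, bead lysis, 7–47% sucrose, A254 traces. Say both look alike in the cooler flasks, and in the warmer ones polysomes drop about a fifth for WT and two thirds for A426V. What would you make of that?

Let's start with what warmth alone could do. A shift to 37°C can lower polysomes, and human SHQ1 may work less well with its yeast partners there. But our WT flasks share both burdens, and they lose only a fifth. We keep about 80% of the polysomes with WT and 33% with A426V, so the shared heat effect falls well short of explaining the mutant.

Could leftover yeast Shq1 or old ribosomes be flattering the 30°C result? After only several hours in dextrose, they could hide a mild defect. Both strains start with similar reserves, though, so even if heat exhausts those faster, we still need a difference between the human proteins to get this gap. We just can't call A426V fully normal at 30°C.

We'd read this as a temperature-sensitive loss of function, with A426V supporting translation much less well than WT at 37°C. The likeliest route is impaired H/ACA snoRNP assembly, leading to fewer or poorly modified ribosomes. The traces alone don't establish that route, so we'd compare free 40S and 60S peaks and probe H/ACA snoRNAs and pre-rRNA to make the connection.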